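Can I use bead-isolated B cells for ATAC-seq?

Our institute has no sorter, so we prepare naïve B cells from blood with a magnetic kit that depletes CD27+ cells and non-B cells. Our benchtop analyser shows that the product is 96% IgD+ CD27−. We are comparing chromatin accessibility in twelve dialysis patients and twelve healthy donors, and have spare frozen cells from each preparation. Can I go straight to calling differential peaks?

Use those spare cells to sequence B cell receptors first. Your beads rely on the same assumption as a sorter's gate, namely that B cells without CD27 are naïve. Some memory cells lack CD27, and some of those also carry IgD, so they pass both the magnet and your purity check. If they are commoner in patients, their open chromatin will look like remodelling of naïve cells.

I cannot tell you how many to expect. Computational gates on CITE-seq data can contain around 30% memory cells, yet fluorescence-sorted fractions appear mostly unmutated. The disagreement is unresolved, results differ among labs, and neither figure describes your kit.

1. Prepare a heavy-chain library from every donor's aliquot, covering the V region and enough constant region to identify isotype.
2. Collapse reads into distinct rearrangements so that immunoglobulin-rich plasmablasts do not inflate the estimate.
3. Count differences from germline in each sequence. Unmutated IgM/IgD fits naïve cells. Class switching or a substantial mutation load, often around a dozen, suggests memory. Light mutation is insufficient evidence, and IgM by itself is no reassurance.
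4. Calculate each person's proportion of memory-like sequences and plot patients beside controls. This comparison matters more than the average purity.
5. If both groups are similarly clean, call peaks as planned. Otherwise, rerun the model with that proportion as a covariate, and confirm important peaks in single cells before calling them intrinsic.

Only demonstrated contamination would justify borrowing a sorter to add gates. You would then draw polygons on CD20 versus CD24 and CD21 versus CD24, retaining cells that are low to intermediate for CD20 and CD24 and intermediate for CD21. Test recovery in both groups, since losses are heavy. These gates have never been validated beyond computation and do not abolish disease-related imbalance, so repeat steps 1 to 4 afterwards.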